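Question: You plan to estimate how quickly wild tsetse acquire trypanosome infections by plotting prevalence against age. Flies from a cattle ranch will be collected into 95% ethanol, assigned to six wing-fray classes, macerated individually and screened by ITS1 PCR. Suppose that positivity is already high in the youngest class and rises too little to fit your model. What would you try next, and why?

Model answer: The design takes recovery from a complete specimen as evidence that something is established in it. Wherever that is done, loose material is counted with the fixed, and groups with little true signal are inflated most in proportion. In biofilm imaging, for instance, cells that have simply sunk onto the surface can make a badly adhering strain look only mildly impaired.

The loose material here is parasite DNA in recent meals. A young fly can swallow it as readily as an old one, so it would raise the start of the curve and make infection seem to be acquired very early. This is a plausible explanation for the poor fit, and can be tested.

I would repeat the survey on heads with proboscises, excluding abdomens. Limited evidence puts the persistence of ingested trypanosome DNA at 24 hours in heads and up to eight days in abdomens. Using a fresh blade per fly, I would remove, freeze and crush each head, then column-purify into about 60 µL. That extract detects T. vivax, T. congolense, Sodalis and, despite its life cycle, T. brucei. I would then refit each trypanosome's curve using head positivity.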